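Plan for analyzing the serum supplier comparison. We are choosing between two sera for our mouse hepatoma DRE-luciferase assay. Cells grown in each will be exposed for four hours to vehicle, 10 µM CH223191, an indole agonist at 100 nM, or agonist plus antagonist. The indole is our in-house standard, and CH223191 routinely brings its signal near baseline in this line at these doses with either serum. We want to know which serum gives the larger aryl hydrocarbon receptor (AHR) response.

We will use the standard four-group analysis and treat the signal removed by CH223191 as the AHR-mediated response.

That interpretation fails for agonists that escape the antagonist. In short hepatoma assays, 100 nM SU5416 with 10 µM CH223191 can read almost as high as SU5416 alone, although its activity requires AHR. Such a ligand needs its own antagonist calibration and a test in receptor-deficient cells. Published experience is mixed, so anyone substituting SU5416 should check its sensitivity first.

Our indole is already known to be blocked in these cells, at these doses and in both sera. The concern therefore does not apply, and we need no additional titrations or knockout lines.

For each serum and independent experiment, we will calculate induction as agonist alone minus vehicle, and residual induction as combination minus antagonist alone. Subtracting the residual from the induction gives the blocked response. We will compare this between sera, paired by experiment, and report the mean difference with its confidence interval. We will choose the serum with the larger response, provided viability is comparable.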